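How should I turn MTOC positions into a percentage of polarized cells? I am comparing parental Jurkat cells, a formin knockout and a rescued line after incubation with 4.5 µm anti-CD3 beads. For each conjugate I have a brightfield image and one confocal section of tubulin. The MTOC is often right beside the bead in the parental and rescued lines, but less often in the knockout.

Most people would pick a distance cutoff, drop the occasional obviously internal bead, and compare the result with random MTOC placement. But Jurkat cells can engulf these beads efficiently, and your images can miss it.

That undermines the chance baseline. In a 10–12 µm cell, ignoring the nucleus, a random point falls within 2 µm of an external bead's surface roughly 3–5% of the time. With the bead just inside, it is 20–40%. Your knockout might therefore be changing uptake. Exclusion is no cure when uptake is common, since the cells left over may be atypical.

Repeat the comparison on a flat stimulatory surface:

1. Treat glass chambers with anti-mouse IgG at 25 µg/ml for one hour at 37°C.
2. Keep the cells on ice for 20 minutes with mouse anti-CD3 at 1 µg/ml.
3. Let them settle in the chambers for 15 minutes at 37°C.
4. Fix in warm 4% paraformaldehyde.
5. Permeabilize and stain with phalloidin and rabbit anti-tubulin. Avoid anti-mouse secondaries, which would detect the anti-CD3.
6. Record z-stacks of random fields at about 0.2 µm spacing, scoring all cells and at least 70 per condition.
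7. Count a cell as polarized only if xz and yz views show the MTOC both centered and at the coated surface.
8. Run cells on a non-activating adhesive surface too, and base any numerical threshold on their distribution.
9. Also give MTOC height divided by cell height, because spreading alone lowers the MTOC.

Describe your existing results as MTOC–bead proximity, with engulfment as a possible explanation. They may still reflect real polarization, as neither the uptake frequency nor the scoring bias is established. To check your conditions, stain fresh fixed samples with fluorescent anti-mouse IgG before permeabilization, and report the fraction of beads unlabeled or deeply wrapped. If that is small in every line, surface contacts remain usable.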